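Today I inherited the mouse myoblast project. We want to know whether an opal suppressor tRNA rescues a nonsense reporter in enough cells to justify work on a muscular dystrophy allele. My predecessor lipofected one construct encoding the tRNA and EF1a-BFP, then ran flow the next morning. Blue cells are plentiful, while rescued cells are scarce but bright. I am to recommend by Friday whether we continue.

EF1a-BFP shares a molecule with the tRNA gene. Such a strong Pol II cassette can make cells with Pol III activity severalfold rarer, even below 2% at 20 hours, while marker expression and the remaining positives look normal. I therefore cannot reject this tRNA yet. Swapping tandem for convergent orientation is unlikely to help. I will put BFP on a separate plasmid and compare that mixture with the original and the tRNA alone, matching copy numbers and counting rescued cells among all live cells. The effect is unconfirmed in mouse cells, so my recommendation awaits that check.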